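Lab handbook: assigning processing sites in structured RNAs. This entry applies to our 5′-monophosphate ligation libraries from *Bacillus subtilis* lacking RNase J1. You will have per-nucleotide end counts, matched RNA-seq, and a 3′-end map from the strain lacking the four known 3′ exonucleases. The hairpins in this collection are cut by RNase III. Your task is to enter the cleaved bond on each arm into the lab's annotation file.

1. Assign each peak directly to +1, the first nucleotide after the cut. RNase III leaves a 5′-monophosphate, so the adapter captures the original end. An offset arises in this strain when cleavage leaves a 5′-hydroxyl, as with EndoA or the glmS ribozyme. Those ends become ligatable after losing two nucleotides and appear at +3. These hairpins need no such correction.

2. Confirm that the peak stands above background, because abundant RNAs give many incidental ends. Divide its count by the 90% winsorized mean of the downstream 50 nt, omitting the nearest two. Require a ratio above 7.5 and more than 10 reads per million coding-sequence reads.

3. Consult the 3′-end map. A directly ligatable 3′ end immediately before the peak supports an untrimmed cut, since both products then identify the same bond.

4. Record the bond just upstream of the peak nucleotide. Treat each arm separately, because RNase III can cut both sides of a stem and the products may differ in stability.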